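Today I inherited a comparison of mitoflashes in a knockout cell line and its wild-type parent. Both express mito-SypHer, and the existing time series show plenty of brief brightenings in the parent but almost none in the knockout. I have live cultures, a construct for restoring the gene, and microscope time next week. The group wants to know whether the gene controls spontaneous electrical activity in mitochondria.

A quick tally would label the knockout electrically silent, when it might be depolarizing normally. Each flash is a matrix alkalinization in response to a transient loss of potential. Flash rate equals depolarization rate times coupling, the proportion of depolarizations that flash. If only one in ten flashes, I undercount tenfold, however carefully I calibrate SypHer.

I therefore need both signals from every cell. I will load TMRM, starting at 20 nM for fibroblasts or 4 nM for HeLa, and image at 37°C, exciting SypHer at 488 nm and TMRM at 561 nm concurrently, at least once a second. A separate TMRM dish could not tell me which events flashed.

Above all, I must pick events from TMRM alone. I will look for sharp, reversible losses exceeding a threshold set from baseline noise, since no universal cutoff exists. A region that falls together is one event.

Only then will I open SypHer, verify focus, and look for a rise above noise in that region starting within about a frame. Flashes typically peak in two seconds and last about eight. Potential may recover later, so the endings need not match.

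Each cell gets two numbers: depolarizations per minute, and coupled events divided by all depolarizations. An eventless cell has zero frequency and undefined coupling. I want roughly 60–200 depolarizations per condition from at least three experiments. A frequency change points to initiation, and a coupling change points to the pH response.

Not every lab sees the same behaviour, so I will test whether our untreated parent couples at around 90% or better. Both lines need polarized mitochondria, sufficient TMRM signal, and responsive SypHer in the matrix. I will also check health, since early apoptotic stress lowers coupling.

Finally, I will restore the gene and recalculate both numbers, allowing for partial rescue. Low coupling would mean only that the pH response was undetectable. It would not establish a fusion defect or any other mechanism.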